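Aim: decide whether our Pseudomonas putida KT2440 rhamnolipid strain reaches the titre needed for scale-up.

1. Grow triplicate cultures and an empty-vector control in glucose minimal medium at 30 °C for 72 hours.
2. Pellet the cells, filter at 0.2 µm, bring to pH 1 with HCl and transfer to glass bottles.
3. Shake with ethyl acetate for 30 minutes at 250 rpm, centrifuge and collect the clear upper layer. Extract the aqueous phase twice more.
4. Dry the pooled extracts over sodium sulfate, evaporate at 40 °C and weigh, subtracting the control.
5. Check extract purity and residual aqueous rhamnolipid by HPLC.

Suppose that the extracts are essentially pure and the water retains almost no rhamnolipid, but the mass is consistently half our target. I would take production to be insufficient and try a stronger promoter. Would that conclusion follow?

Pure extract and depleted water sound reassuring, but I need to ask whether those are the only places the product could end up. Rhamnolipids are surfactants whose solubility depends strongly on pH, so I want to follow them through each container.

Some could remain with the cells or adsorb to the filter, although they are mostly secreted and a preparative volume should soon saturate a small membrane. Acid could hydrolyse them, but that should be slow at room temperature, and extensive breakdown would probably compromise the purity. Evaporation at 40 °C will not drive them off, and leftover solvent or salt would raise the mass.

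Acidification worries me more. At pH 1, the carboxyl groups are protonated, which favours extraction but also makes rhamnolipids separate from water as a sticky precipitate or oil. You acidify before transferring to the bottles, so product can remain on the walls and bottom of the first vessel, which never meets ethyl acetate. Repeated extraction cannot recover material that was left behind.

Shaking could also trap product in an emulsion or in protein-rich material at the interface, which collecting only the clear upper layer would exclude. Centrifugation and two further extractions make this less worrying, though they do not rule it out. Either loss would leave exactly what you describe: a pure extract, almost nothing dissolved in the water and a reproducibly low mass. The empty-vector control corrects for background but says nothing about recovery.

I would not yet blame production, and I would make two changes before trying another promoter. First, acidify directly in the extraction bottles, so the solvent reaches any deposit. Second, quantify rhamnolipid in unacidified, unfiltered supernatant by calibrated HPLC and compare that with the recovered mass. I am fairly confident that handling loss is a real risk, though unsure whether it explains the whole shortfall. If the direct titre is also half your target, insufficient production becomes the sound reading.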